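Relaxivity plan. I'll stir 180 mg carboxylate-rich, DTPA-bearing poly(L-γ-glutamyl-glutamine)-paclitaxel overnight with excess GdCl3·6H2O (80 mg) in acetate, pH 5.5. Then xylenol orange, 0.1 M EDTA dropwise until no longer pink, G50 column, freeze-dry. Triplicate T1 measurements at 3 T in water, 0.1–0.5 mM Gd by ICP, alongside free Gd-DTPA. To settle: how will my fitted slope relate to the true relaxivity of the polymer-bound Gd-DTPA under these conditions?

Let's follow our roughly 0.22 mmol of gadolinium. Overnight it fills the DTPA sites, and the excess associates with acetate and polymer carboxylates. If that excess stayed on the polymer, ICP would count it and it could inflate our slope: 5 percent at triple the relaxivity would add 10 percent. But carboxylate binding is labile and much weaker than EDTA binding, so titration draws that pool off. Provided the colour change persists with stirring, we expect little to remain.

Could EDTA also empty the DTPA? At pH 5.5, DTPA binds gadolinium roughly hundreds of times more strongly and releases it slowly, and we add barely any surplus EDTA. Even a small loss would lower loading without changing relaxivity per remaining gadolinium.

Now the excess is Gd-EDTA, which would contribute signal if carried through. However, it is small and anionic, so it has little attraction to our polymer and should separate well on a properly loaded G50 column. Material lost there or during freeze-drying doesn't bias us, because we measure gadolinium by ICP.

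Our slope of 1/T1 against concentration should therefore approximate the true per-gadolinium relaxivity of the bound chelate in water at 3 T. It will probably exceed free Gd-DTPA's because the bound chelate tumbles more slowly.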